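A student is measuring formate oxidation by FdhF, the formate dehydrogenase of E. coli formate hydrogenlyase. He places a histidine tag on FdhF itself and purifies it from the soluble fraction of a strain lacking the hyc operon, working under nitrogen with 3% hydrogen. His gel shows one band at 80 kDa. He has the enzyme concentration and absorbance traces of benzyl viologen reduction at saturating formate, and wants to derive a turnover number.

A hasty verdict would reject this preparation because hydrogen-containing chambers cause FdhF loss. That loss occurs when FdhF must stay bound to a complex captured through HycE, and air is then preferable for studying its contacts. Here FdhF carries the tag and has no Hyc partners, so he should continue anaerobically, protecting his oxygen-sensitive enzyme.

Each formate supplies two electrons and reduces two viologen molecules. With blank-corrected initial slope s, absorption coefficient ε and path length l, formate is consumed at s/(2εl). Dividing by enzyme concentration E gives the apparent turnover number, s/(2εlE).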